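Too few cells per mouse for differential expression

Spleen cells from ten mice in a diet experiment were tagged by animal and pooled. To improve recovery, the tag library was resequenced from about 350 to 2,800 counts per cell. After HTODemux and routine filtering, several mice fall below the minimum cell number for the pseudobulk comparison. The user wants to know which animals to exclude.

Excluding mice now could sacrifice replicates whose cells were merely mislabelled. With excess depth, HTODemux and GMM-Demux can reject singlets as doublets. Above roughly 100 counts per cell, prefer demux_tags or deMULTIplex2. Expect a doublet fraction near D × (1 − Σp²), where D is the chip's predicted rate and p is each mouse's share. Evidence is limited, so compare both depths on identical barcodes. Before recounting, check for missed doublets, a risk with hashSolo or relaxed hashedDrops, and for excess unassigned cells, a risk with default hashedDrops.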